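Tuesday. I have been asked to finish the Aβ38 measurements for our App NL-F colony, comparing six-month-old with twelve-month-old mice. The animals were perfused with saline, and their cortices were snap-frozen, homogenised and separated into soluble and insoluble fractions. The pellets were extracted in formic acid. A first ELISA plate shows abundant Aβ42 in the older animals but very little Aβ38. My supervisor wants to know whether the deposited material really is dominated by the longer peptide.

First I need to confirm that the neutralised extracts read within each assay's working range, since the comparison rests on that. I will run duplicate dilutions against standards in matching buffer and check recovery of added Aβ38.

Scant Aβ38, a knock-in mouse and formic acid did make me pause. When these brains are fixed in paraformaldehyde, embedded in paraffin and retrieved with formic acid, Aβ38 staining can smear or vanish. For that sort of work I would use Bouin's fluid and compare paired hemispheres before believing a negative. But these cortices were frozen without fixation, and there is no section on which a plaque has to stay intact. Here the acid is meant to dissolve the deposits, and we collect and measure what it releases. Fixing the tissue would only hinder extraction.

I will therefore carry on with the ELISA, normalise to tissue weight and compare ages using one value per mouse for each peptide. If the routine controls pass, I will report that Aβ42 greatly exceeds Aβ38.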